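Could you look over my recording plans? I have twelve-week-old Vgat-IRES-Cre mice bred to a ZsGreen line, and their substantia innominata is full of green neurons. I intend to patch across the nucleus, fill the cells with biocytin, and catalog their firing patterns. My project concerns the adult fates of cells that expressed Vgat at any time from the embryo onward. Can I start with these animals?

A reporter cross marks a cell for life once it has expressed Cre. That causes trouble when green is taken to mean GABAergic in adulthood, because this cross can also label most basal forebrain cholinergic neurons. For that purpose, you would inject adults with about 30 nl of Cre-dependent AAV and record four weeks afterward. ChAT crosses usually escape the problem and are about as specific as virus, though both need ChAT staining.

Your population, however, is defined by expression at any age. Green cholinergic cells belong in it, and adult virus would miss most of them. Go ahead with your mice.

1. Cut 250 µm coronal slices in cold NMDG solution, checking each animal for obviously aberrant labeling.
2. Patch green cells of all sizes and fill them as planned.
3. Stain the fills for ChAT and report positive cells as one adult fate.

Labeling patterns are not consistent across labs or subregions, so map yours in spare sections with ChAT staining and Vgat in situ hybridization.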